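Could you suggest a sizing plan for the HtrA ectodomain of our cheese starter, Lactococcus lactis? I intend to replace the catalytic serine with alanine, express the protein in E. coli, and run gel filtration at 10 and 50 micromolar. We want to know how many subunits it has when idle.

Prepare the active enzyme too, and confirm that it is intact. Run both versions at both concentrations on one calibrated column in identical buffer, without presuming a trimer. Inactivation can change the answer: the pneumococcal HtrA ectodomain is monomeric, yet its S234A mutant yields hexamer as well as monomer without added substrate. Whether your homolog does likewise is an open question, which these runs will answer. If the traces agree, use the mutant for assembly measurements under those conditions. If they disagree, report the wild type's state.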